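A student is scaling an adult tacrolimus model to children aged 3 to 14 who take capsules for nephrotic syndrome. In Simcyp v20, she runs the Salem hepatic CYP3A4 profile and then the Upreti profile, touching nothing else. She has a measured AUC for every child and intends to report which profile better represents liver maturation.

**What differs between her runs?**

Both organs differ. Salem defaults to maturing intestinal CYP3A4, while Upreti defaults to no intestinal ontogeny.

**Why could that mislead her?**

The gut removes most absorbed tacrolimus. Too little simulated gut activity can roughly double AUC, discrediting a reasonable liver function.

**What should she do instead?**

She should enter maturing, flat and Upreti gut curves under each liver function, then compare predicted/observed AUC across ages. Upreti in both organs needs this check because its support is slight and inconsistent. If the liver ranking changes with the gut curve, her data cannot identify hepatic maturation.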